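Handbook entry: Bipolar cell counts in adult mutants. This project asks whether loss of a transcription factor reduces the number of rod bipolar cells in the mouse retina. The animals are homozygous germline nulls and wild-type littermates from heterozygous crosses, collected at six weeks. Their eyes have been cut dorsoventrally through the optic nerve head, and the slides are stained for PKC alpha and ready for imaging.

1. Check how the gene was removed. Section plane can mislead with a driver such as Rx-cre, which may delete fully in nasal retina but spare cells elsewhere. These mice inherited two null alleles, so no cell can have escaped.
2. Use the existing dorsoventral slides, since recutting would reach no better-deleted tissue.
3. Count at matching positions in both genotypes, because density varies with distance from the nerve head.
4. Compare averages per mouse and take a partial loss at face value, because every remaining cell also lacks the gene.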